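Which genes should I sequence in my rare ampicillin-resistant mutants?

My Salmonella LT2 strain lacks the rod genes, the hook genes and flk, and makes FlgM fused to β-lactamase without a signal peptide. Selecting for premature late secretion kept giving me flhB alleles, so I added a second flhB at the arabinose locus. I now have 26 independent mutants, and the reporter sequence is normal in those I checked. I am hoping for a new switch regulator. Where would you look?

Ampicillin resistance reports β-lactamase reaching the periplasm by any route. With recessive flhB mutants masked, about half your isolates could carry secY (prl) alleles, which let Sec export the unchanged reporter. Sequencing flagellar genes would miss them. That fraction rests on limited evidence, so sort your own collection first.

Delete fliP in every isolate and retest. If resistance persists, sequence secY, and check for deletions joining the upstream flgA signal peptide to the reporter.

If resistance disappears, sequence fliQ, then fliP and fliR, in the original isolate. A partly defective export pore probably slows FliK enough for it to act on FlhB without any rod or hook, although that slowing is inferred. Separately delete fliK and restore flk. Either should stop late export in a pore mutant, so needing FliK does not mean a structure was measured.

Finally, compare ampicillin MICs for FlgE-Bla and FliK-Bla in rodless mutant and parent backgrounds. Most pore mutants export less, though normal values do not exclude one.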